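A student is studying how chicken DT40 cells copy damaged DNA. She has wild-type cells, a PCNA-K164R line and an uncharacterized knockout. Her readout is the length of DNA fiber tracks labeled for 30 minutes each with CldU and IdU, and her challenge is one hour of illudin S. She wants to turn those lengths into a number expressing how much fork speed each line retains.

Label with CldU before treatment, and leave about three drug-free hours between washout and IdU. The reason follows from what a track records.

Length equals average fork speed multiplied by pulse duration. With undamaged speed v₀, CldU length is v₀ × 30 minutes. An IdU pulse beginning at time t after washout gives v(t) × 30 minutes. The durations cancel, so:

median IdU length / median CldU length ≈ v(t) / v₀.

In tolerance-deficient cells, speed falls as lesions accumulate. Illudin S acts gradually, probably because reduction must precede alkylation. At t = 0, even a defective line can therefore give nearly one. Waiting lets its ratio drop while tolerant cells may hold steady.

Waiting also leaves four unlabeled hours in which forks move, start and terminate. Fortunately, the formula needs only two length distributions, so touching tracks can be sacrificed. Vehicle ratios near one for each line confirm a stable baseline.

This argument does not fix t, and three hours is only a working value from human cells. She should test zero, one and three hours, taking the shortest that clearly separates PCNA-K164R from wild type.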